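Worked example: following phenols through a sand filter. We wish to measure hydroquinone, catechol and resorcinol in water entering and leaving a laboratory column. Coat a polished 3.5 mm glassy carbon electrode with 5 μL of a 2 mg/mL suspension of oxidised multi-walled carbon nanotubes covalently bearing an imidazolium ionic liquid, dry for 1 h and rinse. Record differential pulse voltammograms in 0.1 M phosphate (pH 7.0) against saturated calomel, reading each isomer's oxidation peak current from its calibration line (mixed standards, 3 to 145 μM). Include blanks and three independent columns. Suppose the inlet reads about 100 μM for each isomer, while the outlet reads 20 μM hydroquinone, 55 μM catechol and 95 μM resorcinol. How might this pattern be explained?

Let's first ask whether the electrode could have invented this pattern. Hydroquinone and catechol overlap on bare glassy carbon, but nanotube coatings like this typically separate them by roughly 100 mV, with resorcinol several hundred millivolts further on. Competition for the surface could still alter the slopes when the proportions change. However, we calibrated with mixtures and all readings are within range. To turn equal losses into 20, 55 and 95 μM, we would need severalfold distortion, where only a modest bias is plausible.

Now we draw the structures. Hydroquinone has para hydroxyls and catechol has ortho hydroxyls, so both oxidise readily to quinones. Resorcinol's meta arrangement allows no equivalent quinone, making it much harder to oxidise.

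Could those quinones confuse us? Any that remain dissolved can be reduced early in the scan and contribute to the parent's peak. That would hide some loss, so it cannot explain the decreases. It does suggest that the missing material has been retained or has reacted beyond the simple quinone.

We therefore read this as real, selective removal of about 80% of the hydroquinone, 45% of the catechol and little or none of the resorcinol (nominally 5%). The likeliest explanation is oxidation of the para and ortho isomers by dissolved oxygen and manganese or iron oxides on the sand, followed by coupling or sorption of the products. Catechol binding to metal oxides and microbial degradation may contribute, although these concentrations alone cannot apportion the routes.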